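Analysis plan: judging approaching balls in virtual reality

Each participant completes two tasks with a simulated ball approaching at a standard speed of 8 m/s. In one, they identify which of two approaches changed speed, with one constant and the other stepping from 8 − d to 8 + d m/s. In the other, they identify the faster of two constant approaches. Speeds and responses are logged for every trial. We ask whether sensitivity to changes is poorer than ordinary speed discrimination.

Primary measure. We will fit change accuracy against d, the final speed minus 8, and discrimination accuracy against Δ, the test speed minus 8. Thresholds at 80% correct will be reported as d/8 and Δ/8, using world speeds throughout.

Rationale. Participants can identify the changing approach from initial or final speeds, which differ between approaches by d. Using 2d would double such a participant's apparent threshold, and dividing by 8 − d would inflate it again. The full step will appear only as a labelled secondary measure.

Inference. We will estimate d/Δ within participants, with a 95% confidence interval. Assuming equal, independent Gaussian noise, comparing final speeds predicts 1, while comparing within-approach changes predicts 0.71. An interval wholly above 1 will suggest a cost beyond scoring. Evidence on actual strategies is limited, and matching thresholds will not identify one.

Control. Discrimination blocks will include equal-speed trials in which one approach lasts longer and travels farther. We will test choices binomially against 50%. Preferring the longer approach suggests reliance on distance, and avoiding it suggests reliance on duration.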